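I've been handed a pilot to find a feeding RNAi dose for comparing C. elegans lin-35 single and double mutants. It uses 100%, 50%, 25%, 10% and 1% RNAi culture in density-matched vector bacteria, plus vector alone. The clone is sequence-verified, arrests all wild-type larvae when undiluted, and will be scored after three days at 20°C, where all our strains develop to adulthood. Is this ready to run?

Heat can arrest mutants of this class without RNAi, but these strains grow at the chosen temperature.

Could such broad spacing miss the useful range? It can when full strength scarcely exceeds what the response requires. That is probably why cel-1 arrest in lin-35 can sink to about 5% at two-thirds strength, and why that clone calls for closely spaced mixtures above 50%.

But cel-1 works poorly in wild type, whereas this clone arrests every wild-type larva. Hypersensitive mutants may need far greater dilution before they escape it, so a wide search is sensible. I'll run the pilot as written, and look for the strongest mixture that leaves lin-35 with low arrest.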